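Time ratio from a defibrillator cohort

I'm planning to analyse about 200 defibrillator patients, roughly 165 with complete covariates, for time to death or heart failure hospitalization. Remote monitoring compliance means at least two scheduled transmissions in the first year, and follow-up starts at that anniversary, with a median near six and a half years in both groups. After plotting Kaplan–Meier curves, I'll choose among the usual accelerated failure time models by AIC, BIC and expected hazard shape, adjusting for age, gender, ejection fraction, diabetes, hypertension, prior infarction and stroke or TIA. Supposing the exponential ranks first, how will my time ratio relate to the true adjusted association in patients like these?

Accelerated failure time models grew from life testing of components, relying on a clear starting time, exposure fixed at that time and censoring unrelated to prognosis. Defining compliance over a year could give compliant patients guaranteed survival, but starting follow-up at the anniversary removes that advantage, provided both groups are event-free then. Similar follow-up is also reassuring about censoring, though not proof.

The exponential additionally assumes constant hazard, and a small cohort could favour it despite a modest trend. If the truth were Weibull, the log time ratio would be scaled by roughly the shape parameter. A shape of 1.15 would turn a true 1.5 into about 1.6. Much larger departures would probably change the ranking, and near-constant hazard is plausible once the early post-implant period has passed. Assuming roughly 80 events, sampling uncertainty is much greater, with a 95% interval spanning about a factor of 1.6 each way, or more with unequal groups.

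The time ratio should therefore be an approximately unbiased but imprecise estimate of the adjusted association among patients event-free at one year, assuming missing covariates are not strongly outcome-related. It equals the reciprocal of the model's hazard ratio, and a Weibull fit should agree closely. It would not establish that compliance causes the difference.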